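A developmental biologist who sees a stain weaken will naturally assume that a gene has quietened. In regenerating tadpole tails, that can be wrong. Amputation opens the notochord, a poorly permeable supporting rod, to RNA-detecting reagents, and healing shuts it again. Any test applied from outside is partly a test of whether the way in is open.

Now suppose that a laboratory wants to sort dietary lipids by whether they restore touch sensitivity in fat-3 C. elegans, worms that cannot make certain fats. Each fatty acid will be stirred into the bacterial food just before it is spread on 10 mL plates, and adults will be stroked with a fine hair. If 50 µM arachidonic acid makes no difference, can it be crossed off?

Here again, a blank could mean either that nothing happens inside or that nothing gets there. The supplement stands where the stain did, with the worm's membranes as the possible seal. The list of useful lipids could come out too short.

Crossing it off would be premature. In a related test, using daf-7;fat-3 worms, that dose of free acid fails to prevent developmental arrest, while its methyl ester reduces it. Unlike the tadpole's barrier, this one is only presumed, and the remedy alters the molecule while leaving the animal whole.

Touch may show the same dependence, so the laboratory should feed methyl arachidonate, with free-acid and solvent plates for comparison. A starting dose is 5 µL of 100 mM stock in ethanol per plate, mixed into the food and adjusted in later trials. Before any lipid is struck from the list, it or its products should be measured in washed worms.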